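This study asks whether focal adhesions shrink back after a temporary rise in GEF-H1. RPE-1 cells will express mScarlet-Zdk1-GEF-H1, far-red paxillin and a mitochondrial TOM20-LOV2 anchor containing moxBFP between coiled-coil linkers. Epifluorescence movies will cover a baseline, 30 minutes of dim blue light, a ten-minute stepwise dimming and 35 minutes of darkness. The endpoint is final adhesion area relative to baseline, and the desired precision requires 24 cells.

An average over all cells could suggest that adhesions reverse only partly, when some cells reverse fully and others never lose their cytosolic GEF-H1. Fast LOV2 reversion does not ensure recapture. The plain anchor tends to aggregate, and even our improved version may fail in about half the cells after prolonged light.

**Sampling.** We will record at least 48 cells. Because the expected loss rests on one cargo in one cell line, a pilot at full exposure will check it.

**Recovery.** Cytosolic signal will be the bleach-corrected minimum intensity in a region avoiding the nucleus and dense mitochondria. Each cell's baseline, full-release and final values give R = (F_lit − F_end)/(F_lit − F_base). Any decay fit will have a free plateau and rate.

**Inclusion.** Before viewing paxillin, we will require visible return of cargo to mitochondria and R of at least 0.8, our own working cutoff. We will inspect moxBFP for aggregates last, since its excitation activates LOV2.

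**Reporting.** Adhesion reversal will be estimated only in qualifying cells, with exclusions listed for each experiment.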